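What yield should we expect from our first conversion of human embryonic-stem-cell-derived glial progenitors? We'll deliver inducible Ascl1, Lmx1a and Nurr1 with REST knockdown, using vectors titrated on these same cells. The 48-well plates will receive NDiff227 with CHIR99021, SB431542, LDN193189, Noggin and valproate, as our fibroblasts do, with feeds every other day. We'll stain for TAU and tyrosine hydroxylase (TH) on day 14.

Most people would worry first about poor transduction, and titrating on the progenitors themselves reduces that risk, although only some cells will receive every vector.

I am more concerned that a condition is being kept from habit while the material changes. Each material has its own best conditions, and the further the habitual one lies from them, the more that material is underrated. In medaka fish eggs, two DNA constructs yield equal protein when injected into the customary cytoplasm, but one proves far superior in yolk, possibly because its promoter is especially active around the yolk.

Your habit is the fibroblast medium. Expect neurons, but a TH efficiency of only 1–2%, which could persuade you that these progenitors are a poor source. TAU won't warn you, because general neuronal yield changes little between media.

Glial progenitors do much better in B27/Neurobasal without the cocktail, reaching something like 15–20%, although that estimate rests on few replicates. Add 2 µg/mL doxycycline in glial medium the day after transduction and keep it throughout. Switch bases on day 3, retaining GDNF, NT-3, LM22A-4 and dibutyryl-cAMP. Leave out all five cocktail ingredients, especially CHIR99021, which helps fibroblasts but lowers TH efficiency in your cells even when given only on days 3–9.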